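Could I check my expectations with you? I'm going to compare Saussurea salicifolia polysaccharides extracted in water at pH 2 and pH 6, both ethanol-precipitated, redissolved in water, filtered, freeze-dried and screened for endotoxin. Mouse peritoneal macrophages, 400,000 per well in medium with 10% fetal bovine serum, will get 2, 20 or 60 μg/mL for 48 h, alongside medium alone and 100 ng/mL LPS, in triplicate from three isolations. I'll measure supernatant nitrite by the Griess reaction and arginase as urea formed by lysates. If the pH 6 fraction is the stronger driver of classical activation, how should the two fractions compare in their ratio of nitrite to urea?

The ratio could mislead if arginine ran out, since nitric oxide synthase and arginase share it. Assuming 200 µL per well, the medium supplies roughly 80 nmol in DMEM or 230 nmol in RPMI. A strong response of 30–60 µM nitrite represents 6–12 nmol, perhaps double that including nitrate. Cellular arginase would have to consume most of the remainder to restrict nitric oxide production, which is unlikely to reverse the comparison under classical activation. Urea formation is measured in lysates with excess added arginine, so that readout is independent of what remains in the medium.

Saturation could also narrow the difference if both fractions approach maximal stimulation at 60 µg/mL. However, the doses span thirtyfold, and LPS provides a reference for a strong response. Classical stimuli can raise arginase by 48 hours too, but nitrite typically climbs tenfold or more from a low baseline, against roughly a fewfold change in arginase.

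The pH 6 fraction should therefore give the higher nitrite-to-urea ratio, shifted further from medium alone towards the LPS pattern, mainly through greater nitrite production. The gap should be clearest at doses above threshold but below the plateau, plausibly 20 µg/mL, and urea need not fall for this to hold.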